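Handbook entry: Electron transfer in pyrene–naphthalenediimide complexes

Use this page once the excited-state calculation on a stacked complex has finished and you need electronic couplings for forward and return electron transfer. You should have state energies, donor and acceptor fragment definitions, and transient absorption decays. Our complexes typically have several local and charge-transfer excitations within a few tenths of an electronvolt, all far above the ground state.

Most people first try two-state fragment charge difference. However, the large gap amplifies mixing errors, so even fairly pure states can give recombination couplings 30 to 100 times too large. Separation couplings rise or fall about threefold at most.

1. Build the donor-minus-acceptor charge matrix over all low-lying states, ground included, to capture mixing.
2. Diagonalize it to separate neutral (near 0) from charge-transfer (near ±2) blocks.
3. Transform the Hamiltonian and rediagonalize each block, so interblock elements become couplings.
4. Add states until stable and check against measured kinetics, because other labs report mixed results.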